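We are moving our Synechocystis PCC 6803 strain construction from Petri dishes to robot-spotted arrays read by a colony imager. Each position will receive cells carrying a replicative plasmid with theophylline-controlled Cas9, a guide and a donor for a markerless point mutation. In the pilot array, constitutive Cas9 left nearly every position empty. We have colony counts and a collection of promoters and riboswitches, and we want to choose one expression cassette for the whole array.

The usual choice is the quietest cassette, but it may cut too little when induced. An edited colony must first survive leak, then have roughly twenty chromosome copies converted. Lowering transcription helps the first step and hurts the second, so you need a strong promoter behind which the switch stays tight. Use Ptrc with its 5′ UTR and constant region, followed by riboswitch B. PconII designs edit poorly, and riboswitch C is weak yet leaky. Evidence is limited, so compare cassettes by fraction surviving induction × fraction of survivors edited. Include PnrsB driving LVA-tagged MazF for curing on nickel.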